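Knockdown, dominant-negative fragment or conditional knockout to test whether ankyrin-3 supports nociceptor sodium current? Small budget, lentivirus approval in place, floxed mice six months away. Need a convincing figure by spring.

Go with lentiviral knockdown, since the mice would leave too little time for breeding, and test sensitized neurons, since losing ankyrin-3 may leave resting current unchanged. Use two independent shRNAs against exons shared by the major Ank3 isoforms, plus a nontargeting control, all expressing GFP.

Transduce DRG cultures the day after plating and allow 7 to 10 days, confirming protein loss by staining. Neurites will spoil the clamp by then, so replate the day before recording and lower external sodium. Just before patching, give 250 µM 8-Br-cAMP for 30 minutes at 37°C, keeping smaller unstimulated groups to check that it raises control current in your cultures. Patch about 20 small GFP-positive neurons per stimulated group, blinded, across at least three preps, separating TTX-sensitive and resistant currents.

Two agreeing hairpins with verified knockdown make a credible figure, and rescue is awkward because ankyrin-3 is so large. If knockdown is poor, fall back on the dominant-negative fragment with a nonbinding control, remembering that it may disrupt other ankyrins too.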